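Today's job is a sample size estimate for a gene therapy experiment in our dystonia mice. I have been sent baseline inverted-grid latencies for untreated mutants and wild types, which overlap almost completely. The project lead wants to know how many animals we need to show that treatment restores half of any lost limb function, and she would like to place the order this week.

My first instinct is to halve the genotype gap and feed it into a power formula. That would demand an enormous cohort and suggest there is little to rescue. Yet a grid lets an impaired mouse park itself, feet hooked and tail curled around a bar, for as long as a healthy one roams. The gap in seconds could be tiny while the deficit is large.

I need an endpoint that shows the deficit before I can size anything. I will request a filmed pilot, scoring movement, hooking and tail use on the grid. The same mice will get three tries, capped at 60 seconds, on a 3 mm metal rod between posts about 60 cm above padding. I want fall times and whether each mouse gets its hind feet up and moves along. Reaching a post is a success, however quickly it happens.

I will keep the tries separate, since only controls may improve. If most controls manage after practice and mutants struggle, I will base the order on that gap and each group's variability, allowing for censored successes.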